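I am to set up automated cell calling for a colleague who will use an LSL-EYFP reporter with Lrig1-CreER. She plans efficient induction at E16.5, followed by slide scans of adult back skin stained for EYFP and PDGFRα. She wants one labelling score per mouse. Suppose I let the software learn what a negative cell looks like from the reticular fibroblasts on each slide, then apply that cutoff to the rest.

The training cells matter most here, because anything I tell the software is negative will tend to vanish from the results. With tdTomato, this driver and induction mark adult reticular fibroblasts, along with the dermal sheath and occasional Sca1+ cells in the adipocyte layer. Whether EYFP gives the same distribution is not established. If it does, I would be setting the cutoff on real positives.

So I will ask her for roughly three Lrig1-CreER × LSL-EYFP mice never exposed to tamoxifen, at the same age and hair cycle stage, stained and scanned alongside hers. Clearly bright cells in those controls should be counted as background labelling, without raising the cutoff to hide them.

One score per mouse would also conceal where the label lies. I need a mask for every dermal compartment, including separate ones for sheath and reticular dermis. Within each, the output will be EYFP+ PDGFRα+ cells divided by all PDGFRα+ cells.

I will apply one cutoff to both groups and deliver a table of each compartment's excess over the never-induced mean.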